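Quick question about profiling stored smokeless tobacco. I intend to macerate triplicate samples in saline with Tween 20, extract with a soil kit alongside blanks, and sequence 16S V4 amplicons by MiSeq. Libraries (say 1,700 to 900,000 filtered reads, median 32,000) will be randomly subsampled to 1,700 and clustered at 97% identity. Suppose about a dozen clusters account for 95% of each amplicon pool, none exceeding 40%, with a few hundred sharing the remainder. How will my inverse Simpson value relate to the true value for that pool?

Let's start with the formula: inverse Simpson is one over the sum of squared proportions. Our dozen dominant clusters put it somewhere between roughly 3 and 13. Subsampling to 1,700 leaves about 85 reads for the tail, so we will miss most rare clusters. But 5% spread over a few hundred contributes only around 0.00001 to 0.0001 to a sum of at least 0.075. That loss matters for richness and barely touches this index.

Finite sampling also inflates the sum slightly. The resulting relative underestimate is about the true index minus one, divided by 1,700, which is under 1% here.

Now we walk through the handling. Saline and Tween detach cells but may lyse fragile ones, and maceration releases inhibitors and tobacco DNA. The soil kit removes most inhibitors but lyses spores unevenly and can add background, which our blanks check. V4 primers can also amplify tobacco plastid and mitochondrial sequences. These effects could separate the pool from the actual bacterial community, but all act before the pool exists, so they cannot bias our estimate of that pool. For a bacteria-only value, we would remove organelle reads before subsampling and recheck depth.

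We should therefore get very nearly the pool's true inverse Simpson value at 97% clustering, low by less than 1% on average, with random scatter of roughly 1 to 4%. That holds whether the library began with 1,700 reads or 900,000.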